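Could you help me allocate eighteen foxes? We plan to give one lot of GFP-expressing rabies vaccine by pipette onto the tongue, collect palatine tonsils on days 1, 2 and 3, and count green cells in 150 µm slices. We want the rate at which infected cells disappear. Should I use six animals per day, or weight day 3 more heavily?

Uneven bait consumption would be the usual concern, but pipetting the dose removes it. My concern is that your rate depends on a label being equally visible at every age of infection. Whenever a label fades before its carrier goes, the fading gets added to the apparent rate of loss.

In fox tonsils, GFP and viral nucleoprotein (N) coincide on day 1, but from day 2 some strongly N-positive cells aren't green, probably because N accumulates in stable inclusions while soluble GFP is lost. Your decline would be too steep, however you allocated the animals.

Define infection by N staining instead. Use rabbit anti-N with an Alexa 568 secondary, find foci in that channel, and count nucleated cells above a threshold set from unvaccinated and secondary-only controls. Record GFP afterward. The fraction lacking it is unknown, so measure it each day. Start with six foxes per day, and revise that allocation only from the between-animal variation in N-positive density.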